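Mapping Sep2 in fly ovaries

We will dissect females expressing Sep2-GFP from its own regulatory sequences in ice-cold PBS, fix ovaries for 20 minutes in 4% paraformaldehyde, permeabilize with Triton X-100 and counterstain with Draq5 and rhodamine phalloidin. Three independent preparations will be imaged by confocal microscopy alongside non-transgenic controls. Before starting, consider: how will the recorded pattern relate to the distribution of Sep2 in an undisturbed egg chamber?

I picture Sep2 first in the living fly, assembled with other septins on membranes and carrying GFP. The tag could disturb assembly, but septins generally tolerate such fusions, and native regulatory sequences limit overexpression. Wholesale mislocalization seems unlikely, and mutant rescue or Pnut co-staining would check it.

Next the egg chamber lands in ice-cold PBS. It cools within seconds, then waits, perhaps for tens of minutes, while other females are dissected. Transport stops and many microtubules depolymerize within minutes, so any Sep2 riding on them could disperse before fixative arrives. Every preparation would share that change, and non-transgenic controls wouldn't reveal it. To overturn the map, however, much of the Sep2 would need continuous microtubule support. Septins at the cortex and ring canals are held by lipids, one another and actin-associated partners, so I expect those assemblies to survive a short chill.

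Then formaldehyde crosslinks the protein over several minutes. Triton comes afterwards, so assembled Sep2 should stay put, although losing some soluble protein could sharpen the contrast.

I therefore expect a broadly faithful map of the stable Sep2 structures, chiefly cell cortices and ring canals, over a cytoplasmic background. I would trust their positions more than their relative brightness, and wouldn't interpret missing spindle or other microtubule-associated signal as true absence. I would fix each ovary promptly and, before interpreting cytoplasmic puncta or transport-dependent enrichment, compare ovaries dissected in room-temperature Schneider's medium and imaged live or fixed immediately.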